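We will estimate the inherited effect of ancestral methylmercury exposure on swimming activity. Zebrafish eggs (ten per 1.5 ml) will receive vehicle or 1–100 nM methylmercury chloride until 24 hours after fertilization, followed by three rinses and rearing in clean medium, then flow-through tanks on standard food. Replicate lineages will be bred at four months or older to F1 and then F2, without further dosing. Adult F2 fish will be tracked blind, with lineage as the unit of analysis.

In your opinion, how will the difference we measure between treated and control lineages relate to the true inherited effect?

The main thing to check is whether mercury itself could reach the F2 fish and mimic inheritance. At 100 nM, 1.5 ml contains 150 pmol, or about 30 ng of mercury, so each egg can take up at most 3 ng. Rinsing won't remove what is bound inside, and elimination is slow. However, an embryo of under a milligram grows into an adult of roughly 300–500 mg. Even with no excretion, that leaves at most about 10 ng per gram, passing perhaps picograms to each F1 egg. Another generation of growth reduces this to roughly femtograms per F2 egg. By comparison, ordinary fish food plausibly supplies a few tenths of a nanogram daily to adults in both groups. Carryover is negligible.

The small bath could also become depleted, because embryos concentrate methylmercury and some sticks to the vessel. A substantial fraction may leave solution within the day, so your concentrations should be reported as nominal starting values. This affects the dose attached to the result, but it does not bias the comparison between lineages.

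Finally, the germ cells that make F1 are present in the dosed embryos, so F1 counts as directly exposed. The germ cells that make F2 arise only in F1 embryos, months after dosing, so you have gone far enough.

I expect the measured difference to be a fair estimate of the true inherited effect of this exposure, within sampling error, with no appreciable inflation from residual mercury. It will not by itself establish whether transmission is epigenetic or genetic.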